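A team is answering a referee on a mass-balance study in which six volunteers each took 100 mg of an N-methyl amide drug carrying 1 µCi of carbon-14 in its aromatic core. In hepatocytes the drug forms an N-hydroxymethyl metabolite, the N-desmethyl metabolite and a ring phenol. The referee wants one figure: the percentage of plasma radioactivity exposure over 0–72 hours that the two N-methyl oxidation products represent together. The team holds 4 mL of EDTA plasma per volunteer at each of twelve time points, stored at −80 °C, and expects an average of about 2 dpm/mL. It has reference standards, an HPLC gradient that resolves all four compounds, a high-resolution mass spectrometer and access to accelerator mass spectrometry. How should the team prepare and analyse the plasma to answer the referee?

I need a share of total radioactivity, so sensitivity comes first. At 2 dpm/mL, even a whole 4 mL sample gives only 8 dpm before fractionation, below typical scintillation background. The specific activity is 22 dpm/µg, making the average about 90 ng equivalents/mL. High-resolution MS could see that, but would not supply the radioactive denominator. Accelerator mass spectrometry can measure both terms. A 5% component from 1 mL holds 0.1 dpm, about seven times the carbon-14 in a milligram of modern carbon.

My chemical worry is that the N-hydroxymethyl amide could lose formaldehyde during storage or workup and become the N-desmethyl compound. That would distort their individual percentages. But the label is in the core, so every molecule lost from one appears in the other with its label intact. Even complete conversion leaves the requested sum unchanged, and stabilisation or derivatisation buys me nothing. The gradient already separates parent and phenol from both.

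The denominator needs more care. Assuming 40 mg of carbon per mL, plasma naturally contains about 0.5 dpm/mL, a quarter of the expected signal, so it needs the usual predose subtraction. Extraction losses could also bias the share, so I can't simply normalise to whatever elutes.

I am confident the standard approach will answer the referee. I would make one 0–72 hour pool per volunteer, with volumes proportional to trapezoidal time weights, and measure its background-corrected total carbon-14 by accelerator mass spectrometry. I would then precipitate an aliquot with acetonitrile, run the extract on the existing gradient with unlabelled standards as markers, and measure the fractions the same way, checking recovery through extraction and chromatography. The figure to report is the two metabolite fractions added together as a percentage of total pool radioactivity, averaged over the six volunteers.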